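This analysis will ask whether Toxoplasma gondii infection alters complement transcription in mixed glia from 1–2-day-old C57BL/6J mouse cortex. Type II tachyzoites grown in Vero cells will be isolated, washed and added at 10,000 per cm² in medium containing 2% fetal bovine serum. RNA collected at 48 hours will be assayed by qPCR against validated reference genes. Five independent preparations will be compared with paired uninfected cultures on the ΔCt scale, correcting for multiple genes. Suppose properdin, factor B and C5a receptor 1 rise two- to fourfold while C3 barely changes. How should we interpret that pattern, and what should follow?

We will read this pattern as a selective increase in transcripts for alternative pathway components and the C5a receptor in infected cultures, provided the paired differences survive correction. It would suggest greater capacity to amplify and sense complement, with actual activation still to be tested.

Factor B supplies the catalytic part of the alternative pathway C3 convertase, properdin stabilizes that enzyme, and C5a receptor 1 detects a downstream cleavage product. Flat C3 is compatible with this reading. These genes are regulated separately, cultured glia can already make substantial C3, and its activation occurs by protein cleavage without requiring more mRNA. We will report fold changes with confidence intervals from the five paired preparations, including the interval for C3, to show how large a change remains possible.

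Because the RNA is pooled across cells, the result will not identify which cells respond. C5a receptor 1 is expressed mainly by microglia, so its rise could reflect more transcript per cell or a larger microglial share. Staining for Iba1, GFAP and parasites, combined with in situ detection of the transcripts, will locate the response and distinguish infected cells from bystanders.

We will then measure secreted factor B and properdin, surface receptor, and C3 cleavage under defined serum conditions. If the proteins follow the transcripts, blocking factor B or the receptor will test whether they affect cytokine release or parasite growth.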